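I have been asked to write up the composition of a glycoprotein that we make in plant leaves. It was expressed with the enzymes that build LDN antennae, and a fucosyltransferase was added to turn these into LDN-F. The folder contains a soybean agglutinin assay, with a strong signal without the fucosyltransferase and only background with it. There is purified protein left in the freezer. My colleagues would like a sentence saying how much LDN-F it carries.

This lectin goes quiet both when fucose masks GalNAc and when GalNAc is missing, so I cannot write "fully converted." Which enzyme did we use? Hybrid FucT9a can leave substantial fucosylated terminal GlcNAc and limited LDN-F, whereas schistosome FucTD and FucTE give mostly LDN-F. That evidence is narrow, so I will measure our batch. I need mass spectra of PNGase A-released glycans before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion. Both products survive, but fucosylated GlcNAc is 203 Da lighter. I will report each separately as an approximate share of total glycan intensity after digestion.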